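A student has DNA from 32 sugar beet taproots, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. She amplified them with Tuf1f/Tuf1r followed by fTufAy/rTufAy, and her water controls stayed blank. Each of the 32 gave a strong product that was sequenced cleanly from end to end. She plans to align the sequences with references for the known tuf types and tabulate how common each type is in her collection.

**1. When can this assay give a misleading picture of beet infections?**

The standard nested primers can fail in nearly half of infected taproots, leaving the counts to rest on an incomplete set. Weak and negative extracts then need another run with fusAF1/tufBR1 followed by fusAF2/tufBR1. A separate error arises when types are read from HpaII digestion alone, because tuf-d passes for tuf-b unless TaiI or sequencing is added.

**2. Does either concern apply to her collection?**

Neither does, because she has a clean sequence from every root. No sample has dropped out, so other primers would have nothing to recover. The sequences also distinguish tuf-d, so a TaiI digest would only repeat information she already holds.

**3. How should she finish the work?**

She should proceed as planned. She aligns the fTufAy/rTufAy region with tuf-a, tuf-b1, tuf-b2 and tuf-d references, assigns each root, and divides each count by 32. Her report should state that all the roots were typed by sequencing the standard nested product.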